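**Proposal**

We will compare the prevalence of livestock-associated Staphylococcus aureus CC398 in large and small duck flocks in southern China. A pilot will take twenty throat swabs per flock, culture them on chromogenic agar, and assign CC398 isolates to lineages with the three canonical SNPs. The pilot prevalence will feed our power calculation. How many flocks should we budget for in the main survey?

**Review**

I would not fix that number yet, because it depends on a total measured with a test developed for one subgroup. Such a test scores the remaining subgroups as absent, and the shortfall can differ between the populations compared. In mixed rat brain cultures, the lectin IB4 shows round microglia but can miss branched ones, so a change of shape passes for a change in number.

Your SNPs recognise the livestock lineage common in Europe and North America. If the ducks carry another, pilot prevalence will be too low and the sample size misjudged. More flocks would only make the wrong comparison more precise.

There is a concrete reason to suspect this. China has a distinct animal-adapted CC398 clade, which includes pig MRSA and types as human. Whether your ducks carry it needs checking. Sequence the pilot isolates and build a recombination-masked core-genome tree with regional animal, worker and patient genomes and international references. Members should cluster with regional animal isolates and lack the full scn, chp and sak set, with tet(L) rather than tet(M) as supporting evidence. Count both livestock clades, and calculate flock numbers from that prevalence.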